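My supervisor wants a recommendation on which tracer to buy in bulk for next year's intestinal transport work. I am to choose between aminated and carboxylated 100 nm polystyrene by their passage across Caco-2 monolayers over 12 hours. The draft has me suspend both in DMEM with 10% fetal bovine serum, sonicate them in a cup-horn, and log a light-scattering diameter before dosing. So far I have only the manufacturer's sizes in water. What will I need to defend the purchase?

I need to know that the transport ranking isn't a product of my mixing. Cup-horn sonication aggregates Magsphere's roughly 50 nm aminated beads in RPMI 1640 with 5% fetal bovine serum, yet leaves the matching carboxylated beads mostly single. My size and medium differ, so I can't assume the same outcome. If it carries over, I could reject a useful tracer because I had turned it into clumps.

First, I will make one fresh suspension of each candidate in my DMEM with serum, at the planned concentration. I'll split it, vortex one half, and sonicate the other. Two tubes of bead-free medium will get the same two treatments, so I can recognize signals from serum.

Next, I will take dynamic light scattering readings straight away. I'm looking for one main peak near 100 nm, allowing a little extra for bound protein. The polydispersity index, which tells me how broad the distribution is, should be around 0.2 or lower.

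If only the sonicated half broadens or develops larger peaks, I drop sonication. If both look good, I vortex because it is gentler. If sonication improves matters, it stays. If both look bad, I investigate the stock, medium and concentration before using any monolayers. Each candidate gets its own decision.

Then I'll confirm by electron microscopy that most beads are single. I will also repeat the scattering after 12 hours under exposure conditions and take any growth in size into account when reading late transport values.

My supervisor may well ask, "Can't we just count on vortexing to work?"

No, we can't. It could leave clumps from the bottle intact, and even those Magsphere aminated beads aggregate during a day at 37°C after vortexing. I will compare the two treatments first, run transport with each tracer's gentlest effective preparation, and base the order on that run.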